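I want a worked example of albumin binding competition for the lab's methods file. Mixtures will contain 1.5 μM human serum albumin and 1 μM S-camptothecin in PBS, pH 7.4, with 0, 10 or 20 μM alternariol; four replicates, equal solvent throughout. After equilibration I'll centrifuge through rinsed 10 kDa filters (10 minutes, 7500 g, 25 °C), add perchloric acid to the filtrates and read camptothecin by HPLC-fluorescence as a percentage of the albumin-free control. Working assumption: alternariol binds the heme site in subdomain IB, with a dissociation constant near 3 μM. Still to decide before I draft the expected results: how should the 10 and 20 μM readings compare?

Let's start with what the filtrate reports, which is free camptothecin. Could the assay miss a true heme-site competitor? It would if camptothecin bound elsewhere, or if almost none were bound to begin with. But its main site is in subdomain IB, and its carboxylate form, favoured at pH 7.4, binds tightly enough for 1.5 μM albumin to hold a substantial share. Alternariol at roughly three and seven times its dissociation constant should compete well, so a false negative is unlikely.

Next we compare the samples with the albumin-free control. Albumin pulls camptothecin towards the carboxylate, so the mixtures differ in their proportions of the two forms, which would matter if we measured them as they were. The perchloric acid, however, converts both to lactone after the protein has gone, so that difference drops out. We just need ring opening to have settled before the spin, which takes roughly two to three hours, and equal time in acid.

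We also assume that membrane losses cancel. They may not do so exactly, since albumin can coat the filter and the lactone is stickier. That could shift the percentages, but all three test mixtures contain the same albumin, so it is unlikely to reverse their order.

Now we can put in numbers, taking an illustrative effective dissociation constant of 0.5 μM for camptothecin. Solving the mass balance gives free albumin of about 0.87, 0.28 and 0.17 μM at 0, 10 and 20 μM alternariol. The corresponding filtrate readings are roughly 37%, 64% and 75% of the control.

We should therefore draft the 20 μM reading as modestly higher than the 10 μM reading, by roughly ten percentage points, with both clearly above the no-alternariol value and below 100%. The absolute values depend on camptothecin's affinity, but the second step should be smaller than the first because competition is saturating.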